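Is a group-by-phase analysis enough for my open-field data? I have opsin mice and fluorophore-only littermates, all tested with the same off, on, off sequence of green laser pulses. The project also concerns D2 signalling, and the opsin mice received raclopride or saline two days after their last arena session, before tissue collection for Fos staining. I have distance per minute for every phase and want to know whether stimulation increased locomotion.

Yes, it is. Calculate each mouse's light-on minus baseline distance per minute, then report the difference between the group means with its confidence interval. An interval above zero supports an opsin-specific increase.

You would need raclopride-treated littermates if the drug had been present during illumination, because it can make even opsin-free animals move in response to light. Your injections came after all the behaviour was recorded, so they cannot have affected it. Both groups were drug-free and received matching light, which makes your existing controls the right ones.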